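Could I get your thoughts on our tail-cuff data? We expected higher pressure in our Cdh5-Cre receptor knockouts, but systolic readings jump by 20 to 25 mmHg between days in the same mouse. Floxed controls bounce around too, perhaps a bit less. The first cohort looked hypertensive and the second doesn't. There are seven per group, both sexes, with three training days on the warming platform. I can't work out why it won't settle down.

My best bet is measurement variability, since the controls bounce too. Tail cuffs can produce swings that large in incompletely acclimated mice, so these cohorts neither establish nor exclude hypertension. I would check these causes in order:

- Restraint stress is likeliest after only three training days. Train for five to seven days with full inflation cycles, using the same handler, quiet room and time of day. Avoid cage-change days and use separate holders for each sex.
- Inconsistent warming changes tail blood flow. Allow 5 to 10 minutes to settle and confirm a tail temperature of 32 to 35°C with an infrared thermometer, since the platform setting can mislead.
- Cuff fit and sampling add noise. Check for leaks, match holders to body size, and position cuffs consistently. Discard five acclimation cycles, collect 15 to 20 more, and reject movement artifacts by preset rules. Average three to five days into one value per mouse.
- Cohort composition could explain the disappearing effect. Compare age and sex balance, and interleave genotypes during blinded sessions.

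The quickest way to separate these is to plot each mouse by day. A downward drift suggests habituation, mice moving together suggest the room or operator, and scatter within sessions suggests movement, poor flow or a bad cuff. Then run four to six controls for a week under the revised routine, aiming for daily means within about 10 mmHg.

Seven per group across both sexes is also thin. With a between-mouse standard deviation of 10 mmHg, detecting a 10 mmHg difference at 80% power takes about 17 per group. Analyze all animals together, with sex and cohort in the model.

If readings still won't settle, or you expect an effect under 10 mmHg, use radiotelemetry. Six to eight mice per group is a common starting point, with 7 to 14 days of recovery and at least 72 hours of recording. That also captures nighttime hypertension, which daytime cuffs miss. If telemetry shows unstable pressure only in knockouts, check for receptor loss in nodose neurons, which carry baroreceptor signals and are recombined by at least one constitutive Cdh5-Cre line (JAX 033055).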